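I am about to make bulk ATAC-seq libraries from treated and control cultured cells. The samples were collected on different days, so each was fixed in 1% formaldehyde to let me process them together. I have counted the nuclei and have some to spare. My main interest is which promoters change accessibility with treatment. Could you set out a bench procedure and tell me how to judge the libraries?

Tagment these nuclei at 55 °C instead of the standard 37 °C. Heat reduces transcription start site (TSS) enrichment in native chromatin but increases it around 1.5-fold after fixation, so copying a native protocol gives away promoter signal. The price is more mitochondrial reads and marginally lower enhancer coverage. If enhancers or cost become your priority, 37 °C remains reasonable.

1. Resuspend 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA. Scale all volumes for other inputs.
2. Mix in 10 µL 2× Omni or Nextera buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5. Commercial or activity-matched homemade enzyme will do. Avoid substituting THS buffer, which changes the profiles.
3. Hold at 55 °C for 30 minutes in a thermocycler, with no shaking.
4. Add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K.
5. Reverse the crosslinks for 15 hours at 65 °C and 1,000 rpm, then purify and amplify.

This advice has a narrow basis and may not hold for your cell type, so first take your spare nuclei through both temperatures. Divide peak aggregate coverage near TSSs by coverage 2 kb away to obtain enrichment. Read it alongside the mitochondrial fraction and the fraction of nuclear reads in peaks, using pooled or independent peaks because per-sample calls depend on depth. That last fraction hardly responds to temperature and would conceal the improvement if used alone. Inspect your target promoters too, and do not rank conditions by their share of sub-nucleosomal fragments.

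For the full run, calculate minimum depth as nuclear reads needed / (1 − mitochondrial fraction). If half the reads are mitochondrial, order at least double. Finally, give treated and control samples the same temperature, or apparent motif differences may simply reflect the preparation.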